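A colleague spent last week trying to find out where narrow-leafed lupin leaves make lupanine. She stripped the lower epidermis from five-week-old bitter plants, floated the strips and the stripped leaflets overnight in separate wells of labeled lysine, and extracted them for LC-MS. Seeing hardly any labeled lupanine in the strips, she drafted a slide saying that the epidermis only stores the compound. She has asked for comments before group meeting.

Nearly empty strips can arise from the incubation itself. Lupin epidermis kept in medium loses almost all its alkaloids within hours, so even a major producer can look idle. She can check this by comparing unlabeled lupanine in fresh and incubated strips. Analyzing the well liquid may not recover the answer, because cell death or metabolism could be responsible as well as export.

The slide should wait for a repeat in which the leaf stays whole during labeling. She should stand cut petioles in 5 mM ¹³C₆,¹⁵N₂-L-lysine, with unlabeled controls, and take at least three leaves at each of 0, 6, 10, 18 and 24 hours. Only then should she peel each leaf, freezing both fractions at once.

The likely source is the fraction that leads in both labeled lupanine per unit mass and percent labeling, 100 × labeled / (labeled + unlabeled). Measuring labeled lysine will show whether that fraction simply received more precursor. Fast import could also create a lead, so she should confirm it with lysine decarboxylase expression in fresh tissues.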